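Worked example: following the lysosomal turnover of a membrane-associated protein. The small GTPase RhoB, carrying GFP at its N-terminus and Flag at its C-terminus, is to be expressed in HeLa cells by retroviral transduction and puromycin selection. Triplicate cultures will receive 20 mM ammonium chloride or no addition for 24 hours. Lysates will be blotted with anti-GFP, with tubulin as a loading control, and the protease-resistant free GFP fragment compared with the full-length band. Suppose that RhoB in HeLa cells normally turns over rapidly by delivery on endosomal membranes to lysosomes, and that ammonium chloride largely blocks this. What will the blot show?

Let's follow one molecule as it leaves the ribosome. Native RhoB ends in CKVL, a CAAX motif. A prenyltransferase recognises that extreme C-terminus and attaches a lipid to the cysteine. The last three residues are then removed, the new end is methylated, and nearby cysteines are palmitoylated. These steps anchor RhoB to the membranes that carry it to lysosomes.

Could our tags disturb that journey? GFP at the N-terminus is generally tolerated. But with Flag after CKVL, the cysteine is no longer fourth from the end, and the enzyme passes our molecule by. Nor can CAAX processing trim Flag away, because that cleavage requires prenylation first. This affects essentially every molecule we make.

So our protein folds, fluoresces and drifts in the cytosol. When we add ammonium chloride, lysosomal pH rises within minutes, but our molecule is elsewhere, and it is still soluble at lysis 24 hours later. Bulk autophagy might capture a little, but that is a slow route compared with the endosomal delivery we meant to measure.

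We should therefore expect a dominant full-length band, at roughly 50 kDa, and little or no free GFP near 27 kDa in both conditions, with little change relative to tubulin. That would say nothing about native RhoB, even though its turnover really is being blocked. We should rebuild the construct as Flag-GFP-RhoB with CKVL at the very end, confirm its membrane and endosomal localisation, and blot endogenous RhoB alongside, which should accumulate with ammonium chloride.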